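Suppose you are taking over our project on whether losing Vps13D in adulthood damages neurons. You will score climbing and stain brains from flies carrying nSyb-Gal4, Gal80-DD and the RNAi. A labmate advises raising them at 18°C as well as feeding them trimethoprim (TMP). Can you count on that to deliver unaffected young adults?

You can count on much less leak and normal initial climbing, but some cellular damage remains. Expect roughly a fifth as many defective motoneurons as with TMP at 25°C, and a third as many as with cooling alone.

1. Maintain Vps13D and control RNAi crosses on 1 mM TMP at 18°C from egg to eclosion. This matters most, because at 25°C repression is partial and adults come out impaired.
2. Examine larval motoneuron mitochondria in both crosses. Mild enlargement persists even in the cold, and a climbing test will miss it.
3. Stain day-1 brains for the autophagy marker Ref(2)p before induction. Expect an excess, probably from leak in pupae, which later stains must be read against.
4. Test both genotypes for climbing on day 1 to establish their starting performance.
5. Induce newly eclosed adults on drug-free food at 25°C. Vps13D RNAi flies will start out climbing well and then decline.
6. Record defects that precede induction as developmental, and measure adult deterioration from that baseline.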